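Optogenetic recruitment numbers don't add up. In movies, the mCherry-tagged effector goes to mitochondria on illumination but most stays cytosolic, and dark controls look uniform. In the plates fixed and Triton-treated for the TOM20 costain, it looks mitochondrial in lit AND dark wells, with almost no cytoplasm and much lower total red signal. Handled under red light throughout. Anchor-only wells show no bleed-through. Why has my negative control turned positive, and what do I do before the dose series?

Most likely, incomplete fixation let Triton wash out the cytosolic effector, unmasking a small pool bound to the anchor even in darkness. That explains the lost red signal. Less likely, fixative itself traps or triggers binding.

Such losses vary with the protein and protocol, so check yours. Image one dark well live, after fixation and after Triton at identical settings, using only mCherry excitation. Cytoplasm vanishing after Triton means extraction, whereas mitochondria brightening during fixation means induced binding. Effector-only cells will test anchor dependence.

Try fresh 4% formaldehyde for 20 minutes, then 0.1% Triton for 5 minutes, or skip permeabilization and use a far-red MitoTracker. Lower anchor expression if dark binding remains high.

Start the dose series once fixed lit and dark mitochondria-to-cytosol ratios match your movies. Otherwise, run it live.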